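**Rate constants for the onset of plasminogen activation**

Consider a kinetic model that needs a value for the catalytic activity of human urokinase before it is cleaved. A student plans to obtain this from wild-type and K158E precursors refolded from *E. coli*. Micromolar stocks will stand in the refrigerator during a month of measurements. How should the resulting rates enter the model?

A constant fitted directly could credit the precursor with work done by two-chain enzyme, a trace of which can dominate the rate. Without inhibitor, a month at 4 °C raises wild-type activity roughly tenfold, and even the plasmin-resistant mutant's reading increases slightly.

A workable practice is to keep both in 10 mM benzamidine, remove it by size exclusion so that it cannot lower rates, and assay directly afterwards. Complete protection is not assured, and two-chain enzyme survives this separation. In the model, let the intrinsic constant range from zero up to the measured value.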